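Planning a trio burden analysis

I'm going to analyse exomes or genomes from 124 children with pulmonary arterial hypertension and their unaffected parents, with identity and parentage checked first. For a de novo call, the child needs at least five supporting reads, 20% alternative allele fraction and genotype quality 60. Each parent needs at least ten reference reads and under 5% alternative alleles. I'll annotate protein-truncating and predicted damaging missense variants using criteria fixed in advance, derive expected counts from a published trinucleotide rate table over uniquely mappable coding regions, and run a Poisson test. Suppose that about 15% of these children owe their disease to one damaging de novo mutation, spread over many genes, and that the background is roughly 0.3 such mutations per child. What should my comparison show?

Background predicts 124 × 0.3, or about 37 damaging mutations, and causal mutations add about 19, giving 56.

A misleading excess would most plausibly arise from false calls or an underestimated background, neither of which parentage checks can detect. Mimicking this signal would require about 19 false damaging calls or a true background 50% above the model. The read, allele fraction and quality filters, together with unique mappability, make the former unlikely, while rate tables are typically off by roughly 10%. Either problem would generally inflate synonymous counts too, providing a direct check.

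A missed excess could arise because the strict filters discard real mutations. At 90% sensitivity, about 50 would remain, or 1.35 times an unadjusted expectation. This weakens the evidence without erasing the effect, and matching expectations to callable territory limits the loss.

The comparison should therefore show roughly 1.5-fold enrichment, about 56 observed against 37 expected, with a one-sided Poisson p near 0.003 and synonymous counts near expectation. Power is roughly 80–85% with complete detection and somewhat lower with missed calls. About a third of the damaging mutations would be causal, although the aggregate test cannot identify which.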